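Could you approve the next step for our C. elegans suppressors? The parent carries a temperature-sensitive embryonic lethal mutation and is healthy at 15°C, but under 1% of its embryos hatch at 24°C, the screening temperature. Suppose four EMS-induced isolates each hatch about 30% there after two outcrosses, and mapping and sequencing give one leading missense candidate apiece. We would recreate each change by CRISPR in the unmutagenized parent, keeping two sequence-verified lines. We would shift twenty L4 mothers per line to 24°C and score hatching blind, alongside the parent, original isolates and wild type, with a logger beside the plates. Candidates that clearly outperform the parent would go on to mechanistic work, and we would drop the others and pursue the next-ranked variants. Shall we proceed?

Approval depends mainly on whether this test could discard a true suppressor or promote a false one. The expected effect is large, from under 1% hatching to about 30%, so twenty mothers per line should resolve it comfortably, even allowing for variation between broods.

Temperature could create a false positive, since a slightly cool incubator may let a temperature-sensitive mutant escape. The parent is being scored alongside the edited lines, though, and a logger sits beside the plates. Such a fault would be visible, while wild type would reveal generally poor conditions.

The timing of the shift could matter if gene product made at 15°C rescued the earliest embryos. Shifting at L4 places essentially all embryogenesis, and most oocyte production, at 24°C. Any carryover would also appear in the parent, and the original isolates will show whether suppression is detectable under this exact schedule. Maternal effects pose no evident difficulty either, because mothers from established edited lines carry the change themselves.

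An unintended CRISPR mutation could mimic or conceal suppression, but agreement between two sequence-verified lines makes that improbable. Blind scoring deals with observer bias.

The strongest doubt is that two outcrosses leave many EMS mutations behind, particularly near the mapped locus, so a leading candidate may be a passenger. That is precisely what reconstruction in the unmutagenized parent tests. A negative result is harder to read than a positive one, however, because reconstruction removes any helpful variants along with the passengers. The screen selected whole genomes for survival at 24°C, and recovering suppressed animals after each outcross would tend to keep such helpers. The candidate alone may therefore restore less function than the isolate has.

Would that smaller gain still show? An embryo hatches only if it has enough activity to finish development, and a baseline under 1% does not say how far short the parent falls. If it falls well short, a real improvement could leave nearly every embryo dead. Both edited lines would resemble the parent, all the controls would behave, and a true suppressor would be discarded. How often this happens is uncertain, but temperature offers a cheap way to lower the demand. Where the parent just begins to survive, a modest gain should produce extra larvae.

The reconstruction is approved with a wider assay. While the edits are being made, the parent should be tested in half-degree steps below 24°C, starting with 23.5 and 23°C, to find where survivors appear. All strains should then be compared side by side at each step down to that point. A candidate whose two lines beat the parent only at a milder temperature should be kept as a partial suppressor.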